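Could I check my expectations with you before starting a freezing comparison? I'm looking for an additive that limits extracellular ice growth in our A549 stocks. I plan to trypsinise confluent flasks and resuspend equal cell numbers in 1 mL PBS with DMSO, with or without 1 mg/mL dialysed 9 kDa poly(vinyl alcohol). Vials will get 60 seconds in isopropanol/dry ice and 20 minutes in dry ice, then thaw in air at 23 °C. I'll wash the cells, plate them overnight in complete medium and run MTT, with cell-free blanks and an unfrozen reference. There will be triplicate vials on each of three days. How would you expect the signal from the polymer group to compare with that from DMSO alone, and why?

The comparison depends on whether the protocol causes the kind of damage that PVA can prevent. The cold bath followed by 20 minutes in dry ice should freeze 1 mL quickly, producing many small crystals. Thawing in air then leaves the sample at high subzero temperatures for several minutes, during which large crystals grow at the expense of small ones and injure the cells between them. PVA binds ice and slows this recrystallisation, and 1 mg/mL of a 9 kDa polymer is within its active range in saline.

One concern is that PVA could adhere to or enter cells and influence recovery after washing. However, it is neutral and hydrophilic, does not readily cross intact membranes, and has little opportunity for endocytosis during a brief, mostly cold exposure. A wash leaving roughly 1 to 5% of the liquid would carry over only 10 to 50 micrograms per vial. That residue would have to alter attachment, growth or MTT reduction by tens of percent to rival a useful protective effect, which is unlikely for such an inert, dialysed polymer.

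A second concern is that rapid cooling causes intracellular ice, which extracellular PVA cannot prevent. This will probably lower recovery in both groups, but it would erase the difference only if nearly all cells were killed before thawing. With DMSO present, some should survive cooling and remain vulnerable to ice growth during the slow thaw.

The polymer group should therefore give a higher MTT signal than DMSO alone, with both below the unfrozen reference. The likeliest reason is that less extracellular recrystallisation leaves more cells able to attach and metabolise overnight. The size of the gain will depend on the DMSO concentration, and should be clearest where DMSO alone gives only partial protection.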